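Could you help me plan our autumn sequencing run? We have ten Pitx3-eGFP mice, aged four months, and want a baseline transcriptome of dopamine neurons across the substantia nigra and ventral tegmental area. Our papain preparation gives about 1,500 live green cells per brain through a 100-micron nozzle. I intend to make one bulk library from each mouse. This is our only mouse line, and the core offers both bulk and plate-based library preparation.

Establish each cell's identity before pooling anything, which with your line means index-sorting into plates and sequencing single cells. Your reporter includes neurons low in Dat (Slc6a3), and roughly half of those are not dopaminergic. Isolation can swell the Dat-low share from about 10% to beyond 50%, and a bulk library cannot be unmixed afterwards.

1. Reserve three mice for sections across the midbrain, including its midline, and count GFP, TH and Slc6a3 overlap.
2. Sort the others. For each animal, sum counts from clusters expressing Th, Slc18a2 and Slc6a3 together, and report Dat-low clusters separately.
3. Identify Th-negative cells carrying Nxph4 and Slc17a6, or Gad2 and Slc32a1. Do not reject Th-positive cells for these markers alone.
4. Compare each group's sorted share, s, with its tissue share, t, using [s/(1−s)]/[t/(1−t)]. My rough figures have limited support, so rely on this measured relative recovery.
5. Weight the dopamine subtype profiles by their tissue abundances to build your baseline. If losses are severe, consider sequencing nuclei and repeat the comparison.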